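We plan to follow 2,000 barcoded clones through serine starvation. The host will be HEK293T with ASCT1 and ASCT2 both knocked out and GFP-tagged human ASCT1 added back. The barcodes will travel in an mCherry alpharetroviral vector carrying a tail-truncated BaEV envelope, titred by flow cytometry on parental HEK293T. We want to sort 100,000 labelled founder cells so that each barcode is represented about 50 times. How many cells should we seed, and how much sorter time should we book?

The titration cells have ASCT2 and the host does not, and that difference governs the whole calculation.

Suppose entry events occur independently. At a nominal multiplicity of infection (MOI) of m, the positive fraction is f = 1 − exp(−rm), where r is entry efficiency relative to the titration cells. Routine planning sets r to 1. But a parental BaEV titre mainly reflects ASCT2, and human ASCT1 admits these vectors hundreds of times less efficiently in HEK293T. Even at MOI 3, expect only about one positive host cell per thousand.

Barcoding needs no particular receptor, so the simplest answer is to package with VSV-G, which works without ASCT2, and plan from that stock's parental titre. If BaEV entry is essential, obtain f directly.

1. Apply one stock at MOI 0.1, 1 and 3 to host, parental and double-knockout cells, including mock and VSV-G controls.
2. On day 3, count at least 100,000 cells per sample.
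3. At unsaturated doses, calculate titre = cells exposed × [−ln(1 − f)] / stock volume. If host and parental titres are similar, use the host's. If only BaEV is low, continue. If VSV-G is low too, investigate cell health or a general block.
4. Spinoculate at MOI 3, at 1,200×g and 23 °C for 2 hours. This gives a several-fold gain and raises background, so subtract the positive fraction of identically spun double knockouts.

Sorting N cells with net positive fraction p and recovery R yields NpR founders. Therefore N = 100,000/(pR). If p were 0.001 and R were 0.5, you would need to sort 200 million cells. Divide N by the sorter's rate for the booking, and by the expected growth for seeding.

Sorting on this scale is something to try and is not a proven remedy. Build the library with VSV-G unless you need BaEV and the measured p fits your stock and sorter time.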